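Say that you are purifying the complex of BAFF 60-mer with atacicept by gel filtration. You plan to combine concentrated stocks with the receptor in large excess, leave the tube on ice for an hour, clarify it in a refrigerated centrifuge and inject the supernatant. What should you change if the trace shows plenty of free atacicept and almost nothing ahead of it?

Look for the complex in the pellet. This concentrated mixture precipitates on ice, so a cold spin leaves little or no complex in the liquid you inject. The solid resembles ruined protein, but it is not irreversibly crosslinked and dissolves at room temperature.

Add room-temperature buffer (20 mM HEPES pH 8.2, 130 mM NaCl) to the pellet and let it dissolve. Keep the solution off ice, since chilling brings the precipitate back. Run the column in that buffer at room temperature, and collect the peak that comes before free atacicept.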